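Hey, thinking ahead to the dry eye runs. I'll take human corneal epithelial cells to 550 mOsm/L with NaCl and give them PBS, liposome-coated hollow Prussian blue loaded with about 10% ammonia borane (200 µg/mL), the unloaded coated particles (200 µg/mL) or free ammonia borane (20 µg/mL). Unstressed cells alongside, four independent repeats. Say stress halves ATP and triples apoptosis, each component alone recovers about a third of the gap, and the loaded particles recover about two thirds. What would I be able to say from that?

With unstressed cells set to 100%, ATP would be 50% under stress, about 67% with either component and 83% with loaded particles. Apoptosis would fall from threefold to about 2.3-fold and 1.7-fold, respectively. The doses are reasonably matched, since loaded particles supply about 20 µg/mL ammonia borane and 180 µg/mL carrier.

Besides releasing hydrogen, ammonia borane acts as a reductant and yields ammonium and borate. At roughly 0.65 mM, it can shift osmolarity by only a few mOsm/L against an excess of about 250, so it cannot meaningfully alter the insult. The free compound controls approximately for those products, although hydrogen itself is not isolated as the cause.

Prussian blue also absorbs light and could dim luminescence or fluorescence. Washing removes most extracellular pigment, and both particle groups carry similar amounts. Dimming would also lower apparent ATP, so it is unlikely to manufacture improvement in both endpoints.

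The supportable conclusion is that loaded particles partially protect these cells from hyperosmotic injury and outperform either component at approximately matched doses. One third plus one third gives two thirds, so the result is consistent with additive contributions. It does not establish synergy or a benefit from encapsulation, which would require comparison with unloaded particles plus free ammonia borane.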